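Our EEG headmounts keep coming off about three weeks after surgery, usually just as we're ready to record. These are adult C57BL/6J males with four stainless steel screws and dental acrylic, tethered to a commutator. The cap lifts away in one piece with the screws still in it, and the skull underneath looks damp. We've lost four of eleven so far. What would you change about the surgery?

I'd change the skull preparation and add an adhesive cement layer. Plain acrylic barely bonds to bone, so fluid and soft tissue creep underneath, leaving the screws to carry the load until the bone around them resorbs.

- Remove all periosteum, clean briefly with 3% hydrogen peroxide, rinse, stop any bleeding and dry until the bone is matt. Lightly score the surface.
- Cover the exposed skull and screw bases with C&B Metabond or Super-Bond, then build up acrylic in thin layers. Light-cured OptiBond with flowable composite is a good, faster alternative.
- Drill undersized pilot holes in short bursts to avoid heat damage. Spread the screws across the skull plates, clear of sutures, and stop as soon as they are snug, usually after one and a half to two turns.
- Keep cement off skin and muscle, and seal the skin edge with Vetbond.

Inspect the next failure. Pus, odour or soft, discoloured bone suggests infection, so culture it, review asepsis with your vet and check the remaining seven. If losses follow plugging in or tethering, counterbalance the cable, check that the commutator turns freely and hold the headmount while connecting.

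Keep the cap low and remove overhead hoppers that could catch it. You can also shorten the wait by habituating to the tether from days 7 to 10 and recording at about two weeks.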